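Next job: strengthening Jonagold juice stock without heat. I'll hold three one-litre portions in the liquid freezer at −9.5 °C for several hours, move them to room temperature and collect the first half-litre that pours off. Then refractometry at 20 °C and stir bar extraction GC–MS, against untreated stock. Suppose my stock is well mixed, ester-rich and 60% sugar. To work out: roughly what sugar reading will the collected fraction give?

The collected fraction will read about 60%, the same as the untreated stock, because juice this concentrated won't freeze at −9.5 °C.

Freeze concentration works only when water separates as ice and leaves a richer liquid behind. At 60% sugar there are 1,500 g of sugar per kilogram of water. Apple sugars are mostly fructose and glucose with some sucrose, averaging roughly 200 g per mole, so the stock is about 7.5 molal. At 1.86 °C per molal, the freezing point is roughly −14 °C, and non-ideal behaviour in such a strong syrup will push it somewhat lower. My freezer is several degrees too warm to form any ice, however long I leave the portions in it.

Could a seasonal or varietal difference of two percentage points matter? The same rough calculation gives −13 °C at 58% and −15 °C at 62%. Both are well below the freezer setting, so small batch-by-batch adjustments would change nothing. The stock would have to be below roughly 50% sugar before ice could form at −9.5 °C.

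Each litre will come out as cold, viscous liquid, and the first half-litre poured will simply be half of the original stock. The GC–MS ester profile should also match the control, apart from any small handling losses.

To go above 60% by freezing, I'd need temperatures around −20 °C or lower, where ice grows slowly and is hard to separate from the thick syrup. Osmotic distillation would be a more practical way to remove further water without heat. If the aim is to test freeze concentration and ester retention, I should start with ordinary juice at about 12% sugar, which freezes readily at this setting. There is no point running the 60% stock as planned.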